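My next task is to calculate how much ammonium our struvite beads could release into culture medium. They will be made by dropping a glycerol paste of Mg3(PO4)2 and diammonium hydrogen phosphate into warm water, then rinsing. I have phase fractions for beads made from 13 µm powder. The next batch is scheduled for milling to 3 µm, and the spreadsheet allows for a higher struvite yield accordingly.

I cannot assume that higher yield. In glycerol paste, finer powder can nearly eliminate struvite without improving conversion. It apparently restricts incoming water, even in small pieces, so the monohydrate dittarmite forms instead. That also contains ammonium, so my calculation must count both phases. I will ask to stay near 13 µm, substituting about a quarter fines only if dispensing needs help. Because the evidence covers just one recipe, I will base the estimate on Rietveld fractions from the actual beads after three and seven days of immersion.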